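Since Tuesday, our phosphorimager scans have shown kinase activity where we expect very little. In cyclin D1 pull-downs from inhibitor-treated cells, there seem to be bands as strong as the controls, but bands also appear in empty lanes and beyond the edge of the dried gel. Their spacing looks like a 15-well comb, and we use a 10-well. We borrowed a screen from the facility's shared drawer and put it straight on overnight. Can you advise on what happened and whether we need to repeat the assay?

You almost certainly have a ghost of someone else's gel on the borrowed screen. Storage phosphor screens hold a latent image until they are erased, and scanning removes only part of it. Your samples cannot produce bands with 15-well spacing beyond the edge of the gel, so you probably only need to repeat the exposure.

Keep your dried gels, and do the following:

- Erase the screen on the light box for 15 to 30 minutes, then scan it to confirm that it is blank. If a faint pattern remains, erase it again, since strong signals can take several cycles.
- Check for radioactive contamination, which is the less likely cause. Survey the screen and cassette with a Geiger counter. If there is any doubt, leave the erased screen in the empty cassette overnight and rescan. Bands that return suggest contamination, so set both aside and tell the facility or radiation safety officer.
- Wrap your gel in fresh plastic film and re-expose it on a screen that has scanned blank. X-ray film with an intensifying screen at −80°C is a good fallback for phosphorus-32.

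Do this soon, as phosphorus-32 has a half-life of 14.3 days. A week costs you about 30% of the signal, which exposing about 1.4 times as long will recover. Redo every gel imaged on that screen since Tuesday, and don't try to rescue the old scans by background subtraction, because the ghost bands overlap your lanes unevenly.

Repeat the assay only if the gels are gone or too faint, or if the controls fail on the clean exposure. If the stray bands vanish but the treated lanes remain strong, that activity may be real. Reversible inhibitors such as palbociclib wash out during immunoprecipitation, so in that case add the drug directly to a parallel kinase reaction and check phospho-Rb in the cell lysates.

From now on, erase any shared screen immediately before use.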